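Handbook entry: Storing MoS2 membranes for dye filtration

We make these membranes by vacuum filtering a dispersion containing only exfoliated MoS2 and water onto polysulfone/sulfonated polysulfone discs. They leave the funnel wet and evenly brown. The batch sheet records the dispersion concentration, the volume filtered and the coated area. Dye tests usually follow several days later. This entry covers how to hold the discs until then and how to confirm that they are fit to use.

Keep these discs wet from preparation through testing.

A similar-looking membrane needs different handling. Coatings built on this support by alternate dips in a polycation and MoS2 can peel off in water if they have never been dried, so they get about 10 minutes at 60 °C before immersion. They tolerate this because the polycation acts as a spacer between the sheets. Our discs are vacuum filtered and contain no spacer. Drying would restack them irreversibly, so ordinary wet storage is correct.

1. Fill a labeled dish with deionized water before filtration ends. Having it ready keeps the disc from waiting in air.
2. Release the vacuum as the last standing liquid disappears. Continued suction starts to dry the film.
3. Lift the disc by its uncoated rim and lower it gently into the dish, coated side up. This avoids scratching the active area.
4. Cover the dish and keep the disc submerged. Water preserves both the spacing between sheets and the pores of the support.
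5. Store a bare support from the same batch in the same way. It lets you distinguish changes in the support from changes in the film.
6. On the day of preparation, measure water permeability for a coated disc and the bare support. Divide permeate volume in liters by area in square meters, time in hours and pressure in bar. These values are your baseline.
7. Measure the coated disc's steady-state rejection of a neutral solute such as polyethylene glycol, using 1 − (permeate concentration/feed concentration). Flow alone cannot establish integrity, since a damaged film also passes water readily.
8. Before the dye tests, inspect for bare patches and repeat both measurements, keeping the disc wet during mounting. If coverage is even and the values agree with the baseline within normal scatter, go ahead with the batch.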